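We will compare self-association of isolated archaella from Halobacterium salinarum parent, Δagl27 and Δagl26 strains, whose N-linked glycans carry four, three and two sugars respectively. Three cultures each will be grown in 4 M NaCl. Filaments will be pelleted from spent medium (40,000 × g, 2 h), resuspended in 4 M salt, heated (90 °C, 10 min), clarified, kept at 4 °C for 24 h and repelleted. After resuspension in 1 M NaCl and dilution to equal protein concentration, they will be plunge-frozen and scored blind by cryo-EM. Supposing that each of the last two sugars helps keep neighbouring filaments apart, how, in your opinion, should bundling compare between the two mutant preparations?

Your filaments start in spent medium, are packed into a pellet, heated, packed again and finally moved into lower salt, so I first wondered whether the handling could create the bundles. Pelleting forces contact, and going from 4 M to 1 M salt changes the surroundings of a halophilic protein. However, the glycans are covalently attached and should survive ten minutes at 90 °C, and the filaments are robust polymers held together by a hydrophobic core. At 1 M, charges are still screened within roughly 0.3 nm, and lowering the salt should, if anything, increase repulsion between these acidic surfaces. All three preparations get the same treatment, so if shorter glycans let filaments stay together after contact, that is the self-association you set out to measure. Reversing the order would take damage that particularly affects the three-sugar filaments, and nothing suggests that. How much they bundle on living cells is a separate question.

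The other place to look is the clarification pellet, where large bundles could leave with the debris. That would remove the most material from the stickiest strain, and matching protein concentrations afterwards wouldn't restore it. But the surviving filaments carry the same truncated glycans, and they then have 24 hours in the cold and another pelleting in which to associate again. Such losses could lower the yield or narrow the difference, but are unlikely to invert it. Running a little of that pellet on a gel would show whether much was lost.

On your supposition, I would expect Δagl26 filaments, with two sugars, to bundle more than Δagl27 filaments, with three, and the parent to bundle least. You should see a larger fraction of Δagl26 filaments in side-by-side contact, probably in thicker bundles, although the two sugars needn't contribute equally.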